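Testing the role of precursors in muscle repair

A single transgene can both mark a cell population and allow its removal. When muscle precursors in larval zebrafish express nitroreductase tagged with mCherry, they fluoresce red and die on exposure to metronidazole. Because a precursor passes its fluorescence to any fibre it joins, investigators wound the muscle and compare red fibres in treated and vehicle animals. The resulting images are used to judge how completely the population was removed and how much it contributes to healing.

A simple tally can overstate precursor survival and understate the effect of ablation. Some red fibres need never have received a precursor. Dying cells appear to release mCherry that enters wounded fibres and colours them temporarily. Since this takes both ablation and injury, neither vehicle nor unwounded controls reproduce it.

The remedy is to classify fibres by their history. Image wounded and intact myotomes in both groups in 3D, at constant settings, after treatment but before injury, a few hours later, and daily for about three days. Fibres red at the outset carry old label. Those that redden within hours, only in ablated wounds, and then fade probably reflect uptake. Only those gaining durable label from about one to two days, as calibrated in vehicle animals, count as candidate repair. Report the excluded fibres.

Assess survival separately from intact mononucleate cells, excluding phagocytes and consulting an independent reporter. Uptake remains an inference from timing and conditions, so examine doubtful fibres for actual cell merging by imaging about every ten minutes.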